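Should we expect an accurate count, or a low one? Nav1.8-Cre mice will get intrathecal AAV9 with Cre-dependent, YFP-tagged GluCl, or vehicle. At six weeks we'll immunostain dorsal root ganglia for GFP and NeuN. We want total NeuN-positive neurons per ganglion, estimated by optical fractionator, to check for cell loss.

Best answer: Shrinkage often worries people, but fractionator totals don't depend on tissue volume.

This resembles experiments in which a dim label decides whether a cell is counted, so that weak positives vanish into background. Intrathecal GluCl can indeed be too faint for antibody scoring, probably because the fusion accumulates poorly. That's why its expressing fraction is best counted by in situ hybridisation, with a negative-probe threshold and injected Cre-negative controls for leak.

For that error to reach your result, however, the tag must determine which cells enter the tally. Yours enter by NeuN, and a neuron with invisible YFP counts just the same. Expect no undercount from the tag. Stain as planned, count NeuN-positive neurons, and compare totals between the groups.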